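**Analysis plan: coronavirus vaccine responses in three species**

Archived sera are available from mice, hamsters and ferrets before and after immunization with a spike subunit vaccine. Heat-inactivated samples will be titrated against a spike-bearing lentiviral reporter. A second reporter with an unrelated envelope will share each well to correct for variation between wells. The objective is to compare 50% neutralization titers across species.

The standard will be validated separately for each species, because ferret serum can inhibit VSV-G despite pretreatment, which would artificially lower normalized titers. We will start with RD114-derived RdPro for ferrets, VSV-G for mice, and both for hamsters. Since supporting evidence is limited, each candidate will be piloted with pre-immune and immune sera at all dilutions under final assay conditions. Acceptance requires background-subtracted signal near 100% of no-serum values, within replicate scatter, with no dose trend. If none qualifies, we will normalize to no-serum wells and assess specificity with paired pre-immune sera.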